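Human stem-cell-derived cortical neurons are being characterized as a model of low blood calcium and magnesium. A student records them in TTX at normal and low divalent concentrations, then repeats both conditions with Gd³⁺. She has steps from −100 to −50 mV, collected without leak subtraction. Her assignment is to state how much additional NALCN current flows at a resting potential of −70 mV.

**1. Why might reading the −70 mV step give the wrong answer?**

Cortical neurons in low divalents can develop a voltage-dependent outward current that shares NALCN's Gd³⁺ sensitivity and offsets it near rest. Even a zero response could conceal substantial NALCN. Support for this is narrow, so she must test whether it applies to her human cells.

**2. What should she calculate?**

At every voltage, she finds the low-minus-normal change and removes the change persisting in Gd³⁺, leaving D(V). Reversal well short of 0 mV reveals contamination. She then multiplies D(−100), where interference should be least, by the driving-force ratio 70/100 and reports it with D(−70). Unless D(V)/V plateaus near −100 mV, the result stays unresolved and she needs deeper steps.

**3. Is this the most that NALCN could contribute?**

No. The ratio presumes an ohmic channel, whereas NALCN expressed in cell lines can conduct less when hyperpolarized. The true gain could approach triple her estimate. Decay during negative steps would raise suspicion, though its absence settles nothing. Block of other channels could also cause an overestimate.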